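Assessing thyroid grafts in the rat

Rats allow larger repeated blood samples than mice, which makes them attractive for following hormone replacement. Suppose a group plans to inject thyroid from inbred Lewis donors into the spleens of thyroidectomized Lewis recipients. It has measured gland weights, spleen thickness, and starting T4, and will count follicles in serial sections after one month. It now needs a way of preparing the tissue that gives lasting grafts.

Compare several fragment sizes at equal total mass, and include the largest that can be delivered safely. Testing only a fine mince, chosen for good oxygen diffusion, could make a suitable site appear useless. In mouse spleen, blood flow reaches grafts in roughly two days, and thyroid pieces of 0.5–0.7 mm generally last while those of 0.2 mm disappear. Surface injury probably consumes too much of a small piece.

Begin with the mouse choice of 0.7 mm through a 20G needle, whose slightly smaller bore admits soft tissue. Use a pilot to learn whether the rat spleen accepts larger pieces without bleeding. Then assign animals to the largest safe size and at least two smaller ones, keeping the carrier and volume constant. Use one needle gauge where possible, so that it does not confound the comparison.

At four weeks, count follicles every 50–75 µm, record colloid, intact epithelium, and necrosis, and measure T3 and T4. Let these observations decide. Even in mice, the evidence is modest and inconsistent between laboratories, and the best size for rats may differ.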